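"The knockout resembles its control, so the protein does nothing" can be a hasty reading. Control clones from gene-editing selection sometimes make far less of the protein than their parent line, for unknown reasons. Evidence is thin, but such a control might hide the protein's normal effects.

Likewise, a decayed nitric oxide donor looks like a perfect blank for fresh donor. Yet it can suppress receptor signalling in brain sections, probably through decomposition products, obscuring inhibition by the fresh compound. Both controls have moved towards the condition being tested.

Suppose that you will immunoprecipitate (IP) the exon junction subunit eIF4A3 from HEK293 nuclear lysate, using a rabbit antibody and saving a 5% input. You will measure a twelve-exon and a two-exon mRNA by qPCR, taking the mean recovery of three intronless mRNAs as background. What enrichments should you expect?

Match the parts:

| Test | Presumed baseline | Possible flaw |
|---|---|---|
| Knockout | Control clone | Already short of protein |
| Fresh donor | Aged donor | Already inhibitory |
| Spliced mRNA | Intronless mRNAs | Already bound |

The mechanisms differ, but the arithmetic is shared. References enriched k-fold make both targets read about k-fold too low, and the weaker may appear unbound. Averaging three cannot remove binding common to the class.

Intronless mRNAs are not guaranteed negatives, since eIF4A3 and Casc3 both crosslink to them. Some labs see no signal on particular transcripts, so measure k yourself. Add an IP with an equal amount of rabbit IgG, and calculate specific percent input over IgG percent input separately for all five RNAs. Regard the intronless three as a weakly bound comparison class unless they match IgG and are unmoved by eIF4A3 depletion.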